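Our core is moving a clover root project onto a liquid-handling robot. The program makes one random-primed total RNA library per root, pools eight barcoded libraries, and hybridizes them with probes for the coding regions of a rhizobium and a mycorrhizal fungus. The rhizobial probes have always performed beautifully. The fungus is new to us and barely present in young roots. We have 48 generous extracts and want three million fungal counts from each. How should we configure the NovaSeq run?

Add a second library branch to the robot before booking the run. Send one aliquot through oligo(dT) beads for fungal capture, and leave another unselected for rhizobial capture. Fungal transcripts without poly(A) tails would also need unselected material.

Although your probes target coding regions, eukaryotic rRNA may come through in bulk, however clean the bacterial results look. With your present program, budget for just 20-30% of fungal reads to yield gene counts, taking the bottom figure for young roots. Poly(A) selection brings that to roughly 45-55% and can also increase the fungal share of the run. Pooling does nothing to remove rRNA.

Each library needs 3 million / (fungal-mapped fraction × coding fraction) reads, plus a margin for duplicates. At an assumed mapped fraction of 0.4, that means about 38 million with 20% coding, or 17 million with 45%.

Experience differs between laboratories, so run your sparsest root shallowly first. Align to all three genomes at once, retain multimappers, and tally fungal, coding, multimapping and ribosomal reads. Choose the flow cell from those measurements.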